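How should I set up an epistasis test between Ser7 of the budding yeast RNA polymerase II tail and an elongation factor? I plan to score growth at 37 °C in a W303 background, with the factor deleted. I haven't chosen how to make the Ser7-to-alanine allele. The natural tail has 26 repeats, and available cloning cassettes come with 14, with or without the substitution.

Best answer: Look at what those cassettes change besides the residue. When a convenient construct alters the scaffold too, a supposed double mutant carries three mutations. The extra one may do nothing visible until the other two are combined, because it removes a buffer that neither single mutant needs.

Here you would be losing twelve repeats along with Ser7 and the factor. If the full tail buffers their combined loss, growth will fall more than it should, and you could assign one pathway's components to two. This reversal is known for one protein pair in fission yeast, so for your polymerase it is a suspicion to test.

Treat shortening as a mutation, even if the 14-repeat control grows normally and the Ser7 mutant alone behaves alike at both lengths. Have the full 26-repeat tail synthesised with every Ser7 replaced, and install it at the endogenous locus. If you also use the cassettes, compare all eight combinations of length, Ser7 and factor. The short, unsubstituted tail in the deletion strain will tell you whether truncation alone drives an interaction. Analyse each length separately, with biological replicates, and assign the pathway from the 26-repeat double mutant.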